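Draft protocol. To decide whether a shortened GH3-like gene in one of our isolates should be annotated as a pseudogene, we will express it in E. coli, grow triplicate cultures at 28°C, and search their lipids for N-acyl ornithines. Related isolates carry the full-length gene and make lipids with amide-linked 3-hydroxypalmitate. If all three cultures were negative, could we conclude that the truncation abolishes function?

Comments. This infers damage from a missing product, in a setting where an undamaged enzyme has not been shown to make any. If the surroundings withhold a substrate, working and broken versions give the same blank, however often it is replicated.

Living E. coli can be such a setting for GH3-like enzymes, probably because it offers little free fatty acid. A functional gene could thus be recorded as a pseudogene. Offering only the native lipid's hydroxy acid could mislead as well, since it can give a far weaker signal than palmitate. Test in lysate first:

1. Prepare crude extracts of shortened-gene, full-length and empty-vector strains at about 1.5 mg/mL protein, and check expression.
2. Sonicate palmitate and 3-hydroxypalmitate separately with Triton X-100 in Tris for 20 minutes.
3. Incubate each with 100 µL of extract, ornithine, 5–10 mM ATP and 10 mM MgCl₂, in 200 µL at pH 8, for 30–60 minutes at 30°C.
4. Extract for LC-MS, and interpret a blank only where the full-length enzyme gives clear product with the same acid.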